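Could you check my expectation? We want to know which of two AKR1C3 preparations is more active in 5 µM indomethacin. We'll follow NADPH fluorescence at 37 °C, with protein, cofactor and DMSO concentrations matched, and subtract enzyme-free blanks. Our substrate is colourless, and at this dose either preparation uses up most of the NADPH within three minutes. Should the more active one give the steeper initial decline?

Unequal loading would be most people's first thought, but you've matched the protein. What catches my eye is a drug mixed with the molecule that reports on it, since suppressing a signal can imitate suppressing a process. In macrophages, a fast calcium chelator hides membrane damage by keeping the damage marker from arriving.

Indomethacin does dim NADPH. For that to produce nonsensical rates, however, the enzymatic slope must be small enough for the blank to rival it. This happens with slowly reduced etiocholanolone, where net rates can turn negative despite a good Km. Recalibration can't fix those, so one stops the reactions and measures product by GC-MS.

Your reactions consume most of their NADPH in three minutes, which dwarfs blank drift. Dimming at one shared dose scales both slopes alike and cannot swap their order. So yes, expect the more active preparation to fall more steeply. Run the fluorescence assay as planned and compare the initial slopes.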